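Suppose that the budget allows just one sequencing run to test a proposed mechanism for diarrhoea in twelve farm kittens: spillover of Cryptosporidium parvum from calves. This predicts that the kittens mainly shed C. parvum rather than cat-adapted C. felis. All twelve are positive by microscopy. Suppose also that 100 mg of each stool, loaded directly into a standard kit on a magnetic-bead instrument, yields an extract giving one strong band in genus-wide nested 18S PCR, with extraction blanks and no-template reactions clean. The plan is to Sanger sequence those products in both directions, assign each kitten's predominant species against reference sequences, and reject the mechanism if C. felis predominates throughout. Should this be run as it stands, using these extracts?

The first place your parasite DNA could be lost is inside the oocysts. Their walls are tough, and loading stool directly, without bead beating or freeze-thawing, may leave many unopened. That would matter if you had negative samples or wanted to measure burden, but all twelve extracts amplify. A strong nested band doesn't prove efficient extraction, though it does show that there is product to sequence. To mislead you, lysis would have to favour C. felis enough to reverse the ranking in every kitten mainly shedding C. parvum, and their similarly built oocysts give little reason to expect that.

At the PCR step, inhibitors have evidently not prevented amplification, and your clean blanks and no-template reactions argue against contamination. Genus-wide primers should accept both species. If very few templates entered a reaction, a minority species could win by chance, but that would hardly produce C. felis in all twelve if C. parvum really dominated.

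At the sequencer, the two species differ enough in 18S to be readily distinguished, and an off-target product would reveal itself against the references. Sanger sequencing can miss a minor population, so a little C. parvum could go unseen, but your prediction concerns what the kittens mainly shed. A substantial mixture should appear as overlapping traces, and reading in both directions helps where length differences disrupt one read.

The inference also runs the right way. C. felis predominating throughout would contradict your prediction, whereas C. parvum would be consistent with spillover without proving that calves were the source.

Re-extraction would probably raise the yield, but it is unlikely to change the species calls. Use these extracts and run the sequencing as planned.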